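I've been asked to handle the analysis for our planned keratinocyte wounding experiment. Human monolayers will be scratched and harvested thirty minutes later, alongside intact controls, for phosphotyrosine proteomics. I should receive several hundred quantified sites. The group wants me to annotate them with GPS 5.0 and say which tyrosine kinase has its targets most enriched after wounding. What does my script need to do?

It needs two passes, at false-positive rates of 15% and 4%. My reflex would be 4% alone, but GPS 5.0 gives human tyrosine kinases more similar target sets at that setting, so the winner could be riding on sites common to several. The 15% sets differ more, at the price of extra false positives, so they can't stand alone either. I'll print both rankings with the wound-induced sites behind each hit. Wherever kinases depend on the same sites, I'll hand the group all their names.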